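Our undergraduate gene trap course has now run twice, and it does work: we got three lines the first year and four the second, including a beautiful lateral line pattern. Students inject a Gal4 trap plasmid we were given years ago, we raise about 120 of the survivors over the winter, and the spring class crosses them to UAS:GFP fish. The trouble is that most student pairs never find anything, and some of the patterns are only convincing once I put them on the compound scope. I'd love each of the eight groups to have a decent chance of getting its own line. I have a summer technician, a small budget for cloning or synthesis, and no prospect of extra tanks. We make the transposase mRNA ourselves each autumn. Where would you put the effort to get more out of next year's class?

I'd put the summer into a stronger trap, then fill your 120 places with preselected fish. Faint patterns suggest that students are missing insertions you already make.

1. Sequence the plasmid. If it carries plain Gal4 or Gal4-FF, substitute Gal4-VP16 in the same frame, which should reveal more weakly expressed genes. This matters most if Gal4 lacks its own start codon, because a weak activator fused to a scarce host protein can go undetected, while VP16 toxicity seems to be little trouble at those levels. Gal4-FF with its own start codon usually works well. KalTA4 is a gentler option if toxicity does appear. Have the technician compare any candidate with Gal4-VP16 and the old vector in reporter embryos before raising founders.
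2. Check the reporter against a known driver and keep the brightest, least variegated parents, since UAS lines silence over generations. Start here if you already have Gal4-VP16.
3. Inject into UAS:GFP embryos and raise only healthy larvae with clear mosaic expression, ideally the brightest 20 to 30%. Inject several hundred so you can be choosy, and add the technician's best to the students' batches.
4. Test each mRNA batch with an excision PCR and freeze single-use aliquots at minus 80. For Tol2, start with about 25 pg each of mRNA and plasmid at the one-cell stage.
5. Screen about 100 embryos per founder, at one and three days, because transmission is often only a few percent.

With fifteen fish per group, raising the yield from your present 3% to 10% would lift each group's chance from about 35% to 80%. Keep your existing lines available for anyone who draws a blank.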